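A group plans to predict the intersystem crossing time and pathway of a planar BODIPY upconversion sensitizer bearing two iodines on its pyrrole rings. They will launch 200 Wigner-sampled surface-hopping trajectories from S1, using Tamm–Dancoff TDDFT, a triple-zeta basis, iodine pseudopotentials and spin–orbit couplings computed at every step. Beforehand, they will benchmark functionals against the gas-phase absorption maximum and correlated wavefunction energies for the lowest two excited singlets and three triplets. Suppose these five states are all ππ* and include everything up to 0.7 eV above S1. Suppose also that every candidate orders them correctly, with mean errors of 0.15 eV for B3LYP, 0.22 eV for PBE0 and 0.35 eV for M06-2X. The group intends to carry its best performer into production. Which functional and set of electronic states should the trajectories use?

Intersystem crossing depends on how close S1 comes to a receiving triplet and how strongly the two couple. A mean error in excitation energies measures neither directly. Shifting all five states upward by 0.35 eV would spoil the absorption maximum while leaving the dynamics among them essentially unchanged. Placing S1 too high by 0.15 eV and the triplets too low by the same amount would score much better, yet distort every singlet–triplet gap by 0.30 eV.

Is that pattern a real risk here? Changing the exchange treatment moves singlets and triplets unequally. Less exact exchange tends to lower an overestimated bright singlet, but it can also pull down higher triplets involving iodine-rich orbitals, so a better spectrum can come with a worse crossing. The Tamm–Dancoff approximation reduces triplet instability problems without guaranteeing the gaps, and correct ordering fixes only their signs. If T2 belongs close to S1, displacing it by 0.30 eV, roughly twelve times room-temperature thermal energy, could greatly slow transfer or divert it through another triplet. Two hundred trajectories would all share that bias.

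Those iodine-rich triplets also bear on the coupling. Can the five benchmarked states supply much of it? All are ππ*, and such states couple weakly in a planar molecule. Strong coupling needs a change between perpendicular p orbitals on one iodine, which points to its in-plane lone pair or the C–I σ* orbital. Mixing scales as the square of coupling over gap, so a state ten times farther away but coupled a hundred times more strongly mixes a hundred times more. The 0.7 eV window therefore offers no protection. Lone-pair excitations into the ring also transfer charge, so B3LYP risks placing them too low and exaggerating their role.

I would extend the correlated benchmark until each iodine's nπ* states and the lowest σ* states appear, matching them by orbital character. I would reject functionals that put these far too low, then rank the rest on ordering and singlet–triplet gaps, checking a few stretched and bent geometries too. The trajectories should include the low ππ* states and all their strongly coupled higher partners. M06-2X is the probable choice, given its greater exact exchange, but the extended benchmark must decide.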